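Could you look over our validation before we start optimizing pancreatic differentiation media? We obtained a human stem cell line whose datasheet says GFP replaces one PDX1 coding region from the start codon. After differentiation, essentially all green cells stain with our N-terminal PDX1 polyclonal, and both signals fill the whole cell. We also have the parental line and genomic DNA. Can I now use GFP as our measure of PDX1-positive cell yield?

Not yet. PDX1 is mainly nuclear, so your antibody may be binding a leftover PDX1 fragment fused to GFP, which would make overlap automatic. Compare the stain's location in differentiated parental cells. Sequence from the 5′ untranslated region into GFP, and check any in-frame native residues against the immunogen. Express any fusion in PDX1-negative cells and stain them beside a plain GFP control. If only the fusion stains, discard your overlap figure and repeat the count with an antibody against a PDX1 region that the fusion lacks.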